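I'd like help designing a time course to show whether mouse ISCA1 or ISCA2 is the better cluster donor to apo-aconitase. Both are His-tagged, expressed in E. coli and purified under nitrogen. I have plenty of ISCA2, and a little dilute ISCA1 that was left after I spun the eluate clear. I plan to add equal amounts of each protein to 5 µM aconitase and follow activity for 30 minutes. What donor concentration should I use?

Remake the ISCA1 first, or your ranking may reflect the quality of the preparations. Nitrogen suits ISCA2, but tagged ISCA1 can fall out of solution anaerobically, whereas cold purification in air can preserve most of its transferable [2Fe–2S]. This is not a universal finding, so verify it by working up one batch of cells both ways in the same buffers.

Let the UV-visible spectra decide first, since oxygen can change the kind of cluster or its attachment while the iron stays bound. If they disagree, favor anaerobic material and try other buffers for solubility. If they agree, use the preparation with more soluble holoprotein. If nitrogen leaves nothing usable, get separate evidence of cluster type, such as whole-cell Mössbauer spectra of ⁵⁷Fe cultures with and without induction.

Then measure iron and sulfide, and match the donors by cluster content. Each aconitase needs at least four irons, so supply at least 20 µM cluster iron. At an occupancy of 0.8, taken as the lower of iron and sulfide per monomer, that means 25 µM monomer. Run both time courses anaerobically, however the donors were purified. Include DTT, because fusing two [2Fe–2S] clusters takes electrons.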